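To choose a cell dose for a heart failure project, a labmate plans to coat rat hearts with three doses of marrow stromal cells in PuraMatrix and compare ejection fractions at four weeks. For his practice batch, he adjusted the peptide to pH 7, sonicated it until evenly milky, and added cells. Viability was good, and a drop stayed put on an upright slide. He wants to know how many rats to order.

Most people would start with a power calculation, but this coat is unlikely to deliver any of his doses. Neutralized, sonicated PuraMatrix can cling to glass yet leave a beating heart within an hour. Dropping only the sonication leaves clumps and poorer survival.

He should omit the base and mix peptide in 10% sucrose equally with cells in Hanks' balanced salt solution just before application, at 0.8–1.0% final peptide. The cells generally tolerate the resulting pH 4–5 for an hour. Evidence is limited, so he should confirm viability and one-hour retention on a heart, chest closed, before sizing groups.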